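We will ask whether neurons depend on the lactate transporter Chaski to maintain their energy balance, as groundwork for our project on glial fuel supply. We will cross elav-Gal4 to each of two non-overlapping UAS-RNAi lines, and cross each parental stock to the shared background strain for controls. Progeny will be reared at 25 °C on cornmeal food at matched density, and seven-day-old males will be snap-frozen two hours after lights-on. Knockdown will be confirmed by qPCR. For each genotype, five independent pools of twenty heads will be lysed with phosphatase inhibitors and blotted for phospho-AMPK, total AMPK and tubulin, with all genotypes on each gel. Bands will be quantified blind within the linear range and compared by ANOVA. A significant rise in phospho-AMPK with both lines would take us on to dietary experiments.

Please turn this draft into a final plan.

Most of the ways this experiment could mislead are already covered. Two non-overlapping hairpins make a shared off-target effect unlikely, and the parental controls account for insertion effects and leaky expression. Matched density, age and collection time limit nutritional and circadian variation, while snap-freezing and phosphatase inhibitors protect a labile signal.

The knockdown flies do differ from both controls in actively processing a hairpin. Would anything in the draft tell that difference apart from losing Chaski? It would not, because both lines share it, and confirming knockdown says nothing about why a stress sensor became active. How much it matters is something only an experiment could reveal. Pan-neuronal hairpins tend to lift phospho-AMPK in heads by about two to three times, whatever they target. That observation has a narrow base and no established mechanism, but one extra cross will show whether it holds for you.

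The final plan should therefore include a sixth genotype, elav-Gal4 driving a hairpin against GFP, with the same background, vector and insertion site where possible. An empty landing site will not serve, since it makes no hairpin. Rear and blot five pools alongside the others, and compare them with the driver control to size the nonspecific rise. Move on to dietary experiments only if each Chaski knockdown significantly exceeds the GFP hairpin flies. Otherwise, the blot has not shown a specific role for Chaski.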